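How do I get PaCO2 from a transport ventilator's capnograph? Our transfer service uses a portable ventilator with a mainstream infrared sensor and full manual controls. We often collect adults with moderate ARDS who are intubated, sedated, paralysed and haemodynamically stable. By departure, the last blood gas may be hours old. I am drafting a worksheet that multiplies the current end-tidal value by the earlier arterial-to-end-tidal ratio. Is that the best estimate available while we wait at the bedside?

You can get a more direct estimate from the first exhalation after a 10-second inspiratory hold, provided your ventilator permits one.

Your ratio treats the gap as a fixed proportion of dead-space gas diluting every breath. Ordinary end-tidal readings do run roughly 10 mm Hg low in ARDS, but a hold followed by a long expiration removes essentially all of that on average. The likely reasons are that alveolar gas mixes and approaches venous PCO2, closed units reopen, and slow, CO2-rich regions finally empty. Those things happen in the lung, so a fast mainstream sensor does not make the hold unnecessary.

Put these steps on the worksheet.

1. Verify stable circulation, absent respiratory effort and tolerance of a pause. Write down the usual end-tidal number.
2. Immediately beforehand, select a rate of 10 per minute and I:E of 1:2, so expiration lasts 4 seconds. Leave FiO2 alone.
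3. Apply the end-inspiratory hold for 10 seconds. Slow expiration by itself appears insufficient.
4. Release and take the value at the end of that first exhalation. Require a plateau and a flow trace free of efforts, which can cause falsely low values.
5. Return to the original settings. Do not average back-to-back attempts, because they can influence each other.

Do not apply your ratio to this number. It already averages 1–2 mm Hg above PaCO2, with individual errors spreading about 6.5 either side of that bias. A value over 48 suggests hypercapnia, although a lower one cannot exclude it.

Supporting evidence is limited, so audit your equipment against arterial samples taken just before the hold. Work out the mean difference ±1.96 SD for both kinds of reading, accounting for repeated patients. The technique is unvalidated in severe ARDS, hypocapnia, unstable circulation and brain injury, and you need a fresh gas whenever tight control matters.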